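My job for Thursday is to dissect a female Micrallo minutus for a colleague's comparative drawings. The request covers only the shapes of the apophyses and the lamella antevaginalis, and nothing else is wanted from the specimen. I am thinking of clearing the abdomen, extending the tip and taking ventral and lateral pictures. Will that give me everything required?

Extending the terminalia of this species costs a packed pouch most of its loose setae. If I were recording pouch contents, I would want pictures beforehand and would try to catch what came out. But I am being asked for the apophyses and lamella antevaginalis, which are sclerotized parts of the female and keep their shapes whether loose setae stay or go. What I need is a clean, unobstructed view of each. I will clear and extend as usual, then take the ventral and lateral pictures.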